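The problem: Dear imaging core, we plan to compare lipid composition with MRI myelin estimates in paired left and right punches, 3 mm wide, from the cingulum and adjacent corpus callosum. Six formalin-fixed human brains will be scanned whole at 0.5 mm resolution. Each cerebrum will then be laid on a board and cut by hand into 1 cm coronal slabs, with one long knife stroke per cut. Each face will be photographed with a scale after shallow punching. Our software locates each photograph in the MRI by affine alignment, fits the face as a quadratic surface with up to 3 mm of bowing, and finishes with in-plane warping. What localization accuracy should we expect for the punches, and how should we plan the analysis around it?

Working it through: The 0.5 mm voxel size won't be the localization accuracy, so I need to work out how a photographed face differs from the same tissue in the scanner.

An oblique cut would put left and right punches at different anteroposterior levels, but affine alignment captures that. Sawing could leave ridges, but single strokes should give fairly smooth faces, suited to a quadratic. The holes appear in the photographs and are shallow, so neither their position nor their depth needs much guessing.

The brain has also been moved onto a board and pressed by a knife. Its hemispheres are only loosely joined and can slide or rotate separately. A cut that was smooth on the board could then map into the MRI as two surfaces with a step at the fissure. One quadratic cannot represent that, and in-plane warping could hide it without correcting depth. The fit would split the difference, displacing left and right in opposite directions just where the punches lie.

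How much of that reaches these samples? The callosum is the bridge itself and should stay continuous. The cingulum sits just above it, so it is partly tethered, and it runs mostly front to back, which makes depth errors fairly forgiving along the callosal body. Still, the freer parts of the hemispheres dominate the fit and could pull it off locally. Near the genu and splenium, a 2 mm error could put much of a 3 mm punch in the wrong tissue. That remains a risk, and a good whole-face match wouldn't exclude it.

My estimate, held with moderate confidence, is about 1 mm on well-behaved faces and 2 to 3 mm through the plane where the hemispheres shifted. I would keep the cutting protocol, but also fit each hemisphere separately and use the disagreement with the whole-face fit to gauge each punch's uncertainty. I would then average MRI values over each punch volume and repeat the lipid comparison across those plausible positions, with punches nested within six brains, believing only left-right differences that persist.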